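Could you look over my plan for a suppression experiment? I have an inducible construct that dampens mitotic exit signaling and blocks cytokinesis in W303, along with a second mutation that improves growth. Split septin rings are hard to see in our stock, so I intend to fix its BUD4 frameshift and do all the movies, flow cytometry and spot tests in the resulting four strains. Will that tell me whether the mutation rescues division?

It will answer the question for repaired cells, but it could understate what your mutation does. For instance, hyperactive Tem1 lets DMA2-overexpressing cells remove septins and proliferate with either BUD4 allele, whereas their cytometry profiles recover only with the frameshift left in place.

The most useful change is to keep your four unrepaired strains alongside the repaired ones, with matching septin and myosin tags. Don't replace them with knockouts, which can clear septins without any suppressor.

Run spots and cytometry on all eight, including uninduced controls. Induce half an hour before G1 release and continue into the second cycle, watching for 1C to return or 4C to build. Image the repaired set roughly every two minutes, plus at least the unrepaired defect and suppressed strains. Record whether collars split, disappear or persist, whether myosin constricts, and whether cells rebud.

Once you have verified the defect with each allele, give separate verdicts on clearance, constriction, division and growth for each. We don't know why BUD4 matters, and some suppressors work despite repair, so yours needs its own test.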